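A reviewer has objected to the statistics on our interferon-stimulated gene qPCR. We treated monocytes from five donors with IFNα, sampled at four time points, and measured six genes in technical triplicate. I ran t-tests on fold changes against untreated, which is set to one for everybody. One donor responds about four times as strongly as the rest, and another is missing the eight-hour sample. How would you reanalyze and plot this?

I'd reanalyze the ΔCt values with a mixed model, using donor as the unit of replication. The reviewer has a point, because fold changes are skewed, and setting every control to one leaves that group with no variance.

- Average the technical triplicates, then subtract the reference gene Ct to get one ΔCt per sample and gene. Your n is five. Check that the reference itself doesn't shift with IFNα.
- Fit each gene separately in Prism or R, with time as a categorical fixed effect and donor as a random intercept. If you have untreated cells at every time point, include treatment and its interaction with time.
- Compare each time with its untreated control, then apply Holm correction across the planned comparisons, or Benjamini-Hochberg if the panel is exploratory. Report estimates and 95% confidence intervals, converting to fold change as 2 to the power of minus ΔΔCt.
- Keep the donor with the missing sample. The model uses their remaining data without imputation, whereas repeated-measures ANOVA would drop them.
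- Keep the strong responder too, unless you find a technical fault. Fourfold is only two cycles, and may reflect a low baseline, so check whether their untreated Ct is near the detection limit. Inspect the residuals and show in the supplement whether omitting that donor changes the conclusions.

Paired t-tests on ΔCt with the same correction are a defensible fallback if the model fits poorly. Avoid the Wilcoxon test, since five pairs can never give a two-sided p below 0.0625.

For the figure, make six panels showing log2 fold change against time, with a thin line per donor in consistent colors and the mean and confidence interval overlaid. Leave a gap for the missing sample and note that n is four at eight hours. A supplementary plot of negative ΔCt will show the baseline variation.

In your reply, agree with the objection, describe the model and state which conclusions changed, if any.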